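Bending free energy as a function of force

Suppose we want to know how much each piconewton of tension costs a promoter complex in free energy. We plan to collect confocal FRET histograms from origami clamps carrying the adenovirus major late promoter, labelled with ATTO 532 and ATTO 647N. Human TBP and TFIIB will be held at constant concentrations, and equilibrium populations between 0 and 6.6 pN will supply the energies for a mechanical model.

The apparent free energy is ΔG = −kT ln(B/U), where B and U are the bent and unbent areas, k is Boltzmann's constant and T is absolute temperature. The critical decision is which events belong in those areas.

With protein present, these clamps carry additional density at efficiencies of roughly 0.4–0.5. Free duplexes with protein lack it, as do clamps without protein. Its connection to bending is unproven, so counting all new signal as bent is unsafe. As a matter of arithmetic, adding a middle area equal to B lowers ΔG by kT ln 2, about 0.7 kT, whereas adding one a tenth as large lowers it by about 0.1 kT. Even a constant contribution therefore changes the slope as force depletes the bent population.

Proceed as follows.

1. Measure the same labelled promoter as a free duplex, with and without both proteins. Do this before assigning any middle population. Its absence from the duplex with protein shows that it depends on the origami construct.
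2. Normalise each histogram to unit area, and fit the protein-free clamps with one Gaussian to locate the unbent peak.
3. Fit the protein-containing clamps with unbent, middle and bent Gaussians. Estimate the middle area from conditions with well-resolved outer peaks, covering low to high bent fractions.
4. Check that this area is constant within replicate error. Its presence at every force does not guarantee this, and fixing a changing area could also distort the slope.
5. Refit the same replicates with the middle area fixed at its common value, and again with the component omitted. Calculate ΔG against force for all three treatments.

Where the area varies or the treatments lead to different conclusions, carry the range of slopes into the model. Where the duplex lacks the density and the checks hold, report it as a fixed-area nuisance term, exclude it from both B and U, and use the resulting slope.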